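A prediction learned from one kind of sample makes other kinds seem more similar than they are. An antibody test may detect most of the egg allergen in a heavily spiked cookie but, for unknown reasons, only about a third at trace levels. Applying the first correction to the second understates the contamination.

Similarly, test-tube rules say that TEV protease tolerates a certain change to its cutting site. Within cells, that change can nearly prevent cutting, probably because an adjacent folded domain already limits access. What these cases share is misplaced extrapolation.

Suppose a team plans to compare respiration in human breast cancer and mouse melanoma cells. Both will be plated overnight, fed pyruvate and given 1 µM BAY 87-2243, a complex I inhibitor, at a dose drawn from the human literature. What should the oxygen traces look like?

One benchmark is serving two populations, so the forecast will lean toward the population that supplied it. Like the spiked cookie and the test tube, human cells promise too much here. Expect their respiration to collapse while the mouse cells probably carry on, falsely appearing to respire without complex I.

Doses of these inhibitors are particular to the model. Limited evidence puts full blockade in mouse melanoma near 20 µM. The team should titrate each line at least that far, drive respiration to its maximum with the uncoupler FCCP, and choose the lowest dose that abolishes it. Specificity is then judged by whether cells genetically lacking complex I grow unharmed, however large the dose appears.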